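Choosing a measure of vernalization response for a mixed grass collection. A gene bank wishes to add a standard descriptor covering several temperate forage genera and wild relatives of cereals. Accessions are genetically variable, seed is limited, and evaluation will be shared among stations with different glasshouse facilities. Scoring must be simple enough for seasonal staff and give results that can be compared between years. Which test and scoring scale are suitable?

I would use a paired test of chilled and unchilled plants, recording the percentage that head under long days by a fixed date. Counting headed plants is easy for seasonal staff, captures variation within accessions, and travels between stations better than days to heading. Final leaf number works in cereals, but in timothy it often barely changes even when cold is needed for heading.

Aim for 20 plants per treatment, or ten for a provisional score if seed is scarce. Raise perennials for about six weeks and annuals for two, then chill for 12 weeks at 4 to 6 °C with eight-hour days. Sow the controls later so that both sets enter the glasshouse at the same leaf stage. Grow them at about 18 °C with 16 hours of light at every station, and record daylength with the score. Northern timothy can need cold at 16 hours yet head without it at 20, so treat longer days, including natural summer ones, as a separate test. Once a week for 14 weeks, tag each plant showing its first head. Stems alone do not count.

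Provided at least 80% of chilled plants head, score the requirement from the unchilled set: 1 for over 90% heading, 3 for 66 to 90%, 5 for 36 to 65%, 7 for 10 to 35%, and 9 for under 10%. If both sets head poorly, record "undetermined", because the plants may have been too young or needed more cold, short days beforehand or longer days afterwards. Store the raw counts and dates too, since small samples easily slip a class, and the dates reveal accessions that head without cold but are hastened by it.

Include the same spring, intermediate and winter checks in every run, with checks for each main genus, and repeat runs in which they misbehave. Keep unchilled plants above about 15 °C at night, since a cool glasshouse can partly vernalize them.

Stations without cold rooms can compare autumn and late spring field sowings, recorded as a separate method. For accessions of particular breeding interest, a series of 0, 4, 8, 12 and 16 weeks of chilling measures how much cold is needed, but uses too much seed for routine work.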